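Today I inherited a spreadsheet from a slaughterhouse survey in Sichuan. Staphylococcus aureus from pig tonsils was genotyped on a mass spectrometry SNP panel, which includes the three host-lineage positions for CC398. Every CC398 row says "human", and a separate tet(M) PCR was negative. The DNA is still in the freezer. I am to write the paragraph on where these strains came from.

Both results would also fit China's own animal-adapted CC398 clade, which lies outside the classic livestock lineage that this panel recognises. I therefore need sequences and a recombination-masked core tree containing Chinese animal genomes, methicillin-susceptible ones included, beside human and international references. Without those animals, I could miss the clade again. Supported placement among them, with scn, chp and sak partly or wholly missing, would mean regional livestock ancestry, and tet(L) would strengthen that call. Until then, I can only write "outside the classic livestock lineage".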